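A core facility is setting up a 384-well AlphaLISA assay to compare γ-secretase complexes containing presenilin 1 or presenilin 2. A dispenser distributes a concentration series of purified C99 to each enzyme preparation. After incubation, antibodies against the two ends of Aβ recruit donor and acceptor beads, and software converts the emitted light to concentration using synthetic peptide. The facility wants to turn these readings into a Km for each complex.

A bead pair emits light whenever its members are close together, whether they hold the same Aβ molecule or different molecules in one aggregate. We can therefore write the reported concentration as M = P + B, where P is true product and B is the apparent contribution from bridging.

The relative error is B/P. At saturation, P is large and can dwarf B. At low substrate, P is small, so variable bridging can produce scatter, lags or steps. In that region, v ≈ (Vmax/Km)[S], so Km can be wrong even when the plateau is sound. Synthetic standards do not reproduce B, and calibration cannot remove it.

Such distortions grow with storage of C99 at −80°C, especially beyond a week. That observation comes from one laboratory, and aggregation is an inference, but the model suggests a check. After dilution by a factor d, a faithful reading is P/d, so d × M must be constant. Aggregates that dissociate or bind beads differently on dilution need not obey this rule. The procedure follows.

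1. Above all, eliminate storage. Purify C99 for every run, and dispense it to both complexes immediately after elution, neutralization and quantification.
2. During purification, solubilize the membranes in fresh 1% CHAPSO, dilute, and preincubate for two to three hours at 37°C. Assay at 0.25% CHAPSO.
3. Set the incubation from a time course, allowing for lags near 10 minutes for Aβ40 and 30 for Aβ42, and read promptly.
4. Dilute C99 below 5 nM to limit antibody competition, and match the standards. If Aβ falls below the assay's linear range, dilute less and calibrate at that C99 level.
5. Test d × M across serial dilutions of real reactions, particularly those with little substrate. If it is nowhere constant within replicate error, start again with fresh C99.
6. Fit passing data to v = Vmax[S]/(Km + [S]), giving an apparent Km for each complex and product.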